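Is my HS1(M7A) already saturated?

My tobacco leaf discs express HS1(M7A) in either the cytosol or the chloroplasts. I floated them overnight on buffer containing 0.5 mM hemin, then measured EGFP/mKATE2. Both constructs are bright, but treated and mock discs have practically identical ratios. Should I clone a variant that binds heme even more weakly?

The ratio reports only heme that reaches the sensor. Hemin without surfactant probably enters discs poorly, so even a flat cytosolic reading cannot establish saturation.

Before cloning, raise internal heme with its precursor, 5-aminolevulinic acid (ALA; 0.5 to 2 mM, 24 hours, darkness). Separately, inhibit synthesis with gabaculine (125 to 500 µM, 24 hours). Relative to mock, expect lower ratios with ALA and higher ones with gabaculine in cytosol, plastids and mitochondria, but little nuclear change. Experience differs among labs, so test hemin beside ALA in your own discs.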